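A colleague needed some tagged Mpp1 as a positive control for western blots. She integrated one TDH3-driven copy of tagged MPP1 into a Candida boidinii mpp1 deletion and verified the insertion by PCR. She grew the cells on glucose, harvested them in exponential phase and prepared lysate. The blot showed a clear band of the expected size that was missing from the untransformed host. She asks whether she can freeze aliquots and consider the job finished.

Accepting one TDH3-driven copy on the strength of a glucose culture is routine, but it misleads when that copy must replace native MPP1 on methanol. There, the native gene would be sharply induced while TDH3-driven supply can dwindle. Alcohol oxidase and dihydroxyacetone synthase are then underexpressed, and C. boidinii can fail to grow. Such work calls for a dosage series and formaldehyde measurements.

These cells, however, were grown and harvested on glucose, and their only job was to supply a detectable protein. Nothing depends on their inducing methanol metabolism. The ordinary reading of the blot is therefore right: a band of the expected size, absent from the host, supports using this lysate as a positive control. Additional copies and methanol growth curves would not change that decision.

She should measure total protein, choose a loading that gives an unsaturated band, and freeze single-use aliquots at −80°C. Host lysate stored alongside will provide the matching negative control. With the tubes labeled by strain and growth medium, the job is done.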